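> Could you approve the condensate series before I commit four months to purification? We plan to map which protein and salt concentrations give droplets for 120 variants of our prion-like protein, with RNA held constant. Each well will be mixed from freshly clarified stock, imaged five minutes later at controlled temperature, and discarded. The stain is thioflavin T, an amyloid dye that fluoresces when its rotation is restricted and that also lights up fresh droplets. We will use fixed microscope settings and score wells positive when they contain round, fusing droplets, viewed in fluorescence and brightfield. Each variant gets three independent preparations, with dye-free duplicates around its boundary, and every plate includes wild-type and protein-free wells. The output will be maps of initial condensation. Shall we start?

With four months at stake, the part I want to examine first is thioflavin T. Its brightness depends on how it is bound, so variants could glow differently at the same degree of condensation, and amyloid could glow most of all. That would be damaging if intensity were your readout. However, you score round, fusing droplets and also view them in brightfield. A dim droplet will still be seen, while a bright fibrous clump will fail the criterion.

The dye could also shift the boundary itself, since it is positively charged and can associate with both RNA and protein. That effect might differ between variants, so checking wild type alone would not settle it. But you have dye-free duplicates around every variant's boundary, exactly where a shift would show.

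Next, prion-like proteins can harden or form fibrils with time, and the dye might influence that process. Your wells come from freshly clarified stock, are read at five minutes and are then discarded, which leaves little room for ageing or cumulative light damage. Some variants may nucleate slowly, and others may gel too quickly to fuse. Those would complicate an equilibrium phase diagram, but you are claiming maps of initial condensation, with a stated time and an explicit definition of a droplet.

Holding RNA constant means that its ratio to protein changes along the protein axis, which could give the boundaries unusual shapes. Every variant faces the same conditions, though, so those shapes would be real features of the system you chose. Finally, a poor purification or an odd plate could imitate a variant effect. Three independent preparations and wild type on each plate address that, while the protein-free wells would expose particles from the dye, RNA or buffer.

Each of these concerns is either handled by your design or lies outside what you intend to claim, and I am fairly confident that the maps will mean what you say they mean. Yes, start the purification.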